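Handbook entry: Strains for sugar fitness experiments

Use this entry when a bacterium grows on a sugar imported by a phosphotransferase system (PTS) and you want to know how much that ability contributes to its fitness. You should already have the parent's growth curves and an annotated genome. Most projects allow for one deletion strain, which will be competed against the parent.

People usually delete the transporter, but another PTS may admit the sugar and conceal the pathway's value. E. coli lacking sorAM, for example, can still grow on sorbose.

1. Delete the first pathway-specific enzyme without a likely substitute (sorE for sorbose), in frame, because this also blocks sugar admitted by other PTS transporters.
2. Test growth on the sugar alone for 72 hours, because residual use can emerge slowly.
3. Separately compare mutant growth in broth with and without sugar. Report any inhibition, because it inflates the parent's apparent nutritional advantage.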